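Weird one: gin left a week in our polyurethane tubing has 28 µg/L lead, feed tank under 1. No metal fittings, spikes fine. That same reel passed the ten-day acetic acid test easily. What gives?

The tubing is still the likeliest source, because passing in acetic acid says little about spirits. Some elastomers, polyurethane included, can release far more lead into aqueous ethanol than into acid. Ethanol swells polyurethane and may draw additives containing lead from within the wall, though the mechanism is uncertain. Lead carboxylates have been used as polyurethane catalysts, and lead can also arrive in pigments or recycled material.

The next possibility is a deposit left by earlier product or cleaning, if this length has been in service. Less likely is contamination from the sample bottle or the way you drained the line, which good spike recoveries wouldn't reveal.

To separate these, fill unused lengths from that reel with your gin, clean ethanol at the same strength and 3% acetic acid, each in duplicate. Add a used length filled with gin, and keep some of each liquid in acid-washed containers as blanks. Close the ends with PTFE plugs, hold them at room temperature and sample after one, three and seven days. Dilute the samples and match the ethanol content of your standards.

If lead climbs in both alcoholic liquids but not the acid, it is coming from the tubing material. If new tubing releases it only into gin, the botanicals are probably helping to extract it. Either way, replace the tubing. If only the used length is high, replace it and trace what has been through it. If all are clean, resample the installed line with fresh bottles and a sampling blank. For a quicker pointer, microwave digest an unused offcut and measure total lead, bearing in mind that even a fraction of a mg/kg could supply what you found in a narrow tube.

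I'd switch to PTFE, FEP or a hose certified for spirits at your strength, and qualify it in 50% ethanol, or stronger if your gin is. Keep the acid test alongside and judge each element by its higher result, since the worse liquid depends on the element and formulation. Meanwhile, drain the lines after use, discard gin that has stood in them, and hold and test any batches that received it.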